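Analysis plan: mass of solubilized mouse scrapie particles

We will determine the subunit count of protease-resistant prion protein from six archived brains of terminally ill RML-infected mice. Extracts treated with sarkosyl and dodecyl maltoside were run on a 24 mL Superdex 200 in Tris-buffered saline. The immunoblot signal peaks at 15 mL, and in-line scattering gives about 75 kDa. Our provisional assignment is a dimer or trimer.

The assignment will stand only if the particles also sediment slowly. Both existing measurements may reflect micelles, which can dominate scattering and probably release matrix-bound prions near BSA. Although small oligomers can prevail in early infection or after in vitro amplification, terminal protease-resistant material is usually hundreds of kilodaltons to megadaltons. Results differ among laboratories, so we will test all six extracts.

**Primary analysis.** The load and 15 mL fraction will be density-matched to the top of sucrose velocity gradients and spun alongside monomer and standards, including thyroglobulin. A parallel gradient will contain detergent. Dimers or trimers should remain near the top.

**Controls.** Detergents alone will be injected at the sample concentrations. If they reproduce the scattering peak, we will discard the 75 kDa value. We will also add both detergents to the running buffer and interpret a shift to roughly 9–13 mL as evidence of adsorption.

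**Reporting.** Sedimentation takes precedence. If most signal outruns thyroglobulin, we will write "mostly multimers above 665 kDa, coeluting with micelles", stating source, stage and standards. Minor oligomer populations will remain possible.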